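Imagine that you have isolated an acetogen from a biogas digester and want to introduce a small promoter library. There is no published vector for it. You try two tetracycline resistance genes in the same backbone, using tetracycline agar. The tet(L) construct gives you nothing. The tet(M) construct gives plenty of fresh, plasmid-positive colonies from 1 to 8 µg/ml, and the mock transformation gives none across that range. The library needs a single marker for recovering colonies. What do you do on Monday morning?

Most people would take tet(M), choose a dose near the middle of the range and build the library. Here, they would be right.

You might hesitate over those empty tet(L) plates, and there are projects in which you should. A gene that fails against one antibiotic on agar may yet protect against a related compound, or in liquid culture, or within a narrow band of doses that you stepped over. If you were short of markers, or about to declare tet(L) useless in this organism, you would need to examine those possibilities.

But look at what this job requires. You need one marker, and you have one that separates verified transformants from untransformed cells over an eightfold range, on the very plates you intend to use. Rescuing another gene would add nothing to the library.

So pour tetracycline plates at about 3 µg/ml, keep a mock transformation alongside, and proceed. In your notebook, say that tet(L) gave no colonies on tetracycline agar and that you tried it under no other conditions.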